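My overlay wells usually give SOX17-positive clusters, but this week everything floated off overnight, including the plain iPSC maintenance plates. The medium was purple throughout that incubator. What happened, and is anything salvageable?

That incubator almost certainly lost its CO2. Purple medium is strongly alkaline, and a night of that will detach and kill iPSCs.

1. Check for an empty cylinder, closed valve, loose tubing or unsealed door. If the display says 5%, verify it independently, since sensors drift. Check the temperature and water pan too.
2. Move maintenance plates with attached cells to a working incubator, in fresh medium with 10 µM Y-27632 for 24 hours. Survivors should regrow within three days. Floaters are only worth replating if irreplaceable.
3. Discard the overlay wells, as their results won't be trustworthy.
4. Thaw a backup vial today, and allow two good passages before differentiating again.

Before reusing the incubator, confirm that a dish of medium stays red-orange overnight, and warn anyone sharing it.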